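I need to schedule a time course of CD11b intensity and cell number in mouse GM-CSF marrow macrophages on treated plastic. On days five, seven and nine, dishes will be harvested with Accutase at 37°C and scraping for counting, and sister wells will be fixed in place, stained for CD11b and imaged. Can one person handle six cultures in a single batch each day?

Warm digestion and a surface marker in one plan make me pause, because processing can strip away a component before anyone measures it. A protein seen in yeast stress granules can be absent after their isolation, probably having detached during lysis. Similarly, warm Accutase dims CD11b on these macrophages, probably through proteolysis, so a flow measurement afterwards reads low.

That requires the stained cells to have met the enzyme, and mine never do. Intensity comes from cells fixed where they grew, while the digested dishes supply only a number.

One batch a day will do, with the warm harvest unchanged. I will fix the imaging wells first, digest the six dishes together, scrape and count them, and finish the staining in the afternoon.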